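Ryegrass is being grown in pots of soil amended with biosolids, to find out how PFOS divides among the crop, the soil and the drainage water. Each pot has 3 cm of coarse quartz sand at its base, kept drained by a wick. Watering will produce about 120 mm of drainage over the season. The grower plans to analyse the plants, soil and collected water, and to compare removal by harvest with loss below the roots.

Every bit of PFOS in the collected water must first cross the sand, so consider what the sand stores. At dissolved concentration C, a unit volume holds θC in its water, where θ is water content. Its air-water interfaces hold another KAC, where A is their area per volume and K is the interfacial partition coefficient. The grains hold little.

A bed of thickness L therefore stores LC(θ + KA) per unit area. A drainage depth D delivers DC. Equating supply with storage gives the breakthrough requirement, D = L(θ + KA).

With θ = 0.07, A = 43 cm⁻¹ and K = 0.15 cm for dilute PFOS, the interfaces dominate, and each centimetre requires about 65 mm. These pots need nearly 200 mm but will pass only 120 mm, so the water could miss most of the downward loss.

Keeping D below a tenth of seasonal drainage would allow under 2 mm of sand, so omit it. The constants are uncertain severalfold, so check the chosen base with PFOS and bromide at normal, unsaturated watering rates. At harvest, extract any underlayer with its pore water and count its PFOS as downward loss.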